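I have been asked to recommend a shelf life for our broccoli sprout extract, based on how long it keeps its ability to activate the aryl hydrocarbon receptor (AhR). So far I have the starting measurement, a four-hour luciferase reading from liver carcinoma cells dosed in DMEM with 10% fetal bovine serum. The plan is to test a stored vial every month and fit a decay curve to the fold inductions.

A quick curve fit could mistake a shifting control for loss of potency. DMEM kept away from light can still raise reporter output a couple of hundredfold over PBS, and bovine serum may erase a third of that one day and almost everything another. An unchanged extract could seem to decay.

I need a new starting point from fresh extract. At every time point, I will wash the cells and apply a non-toxic, subsaturating dose in warm PBS lacking calcium and magnesium, for four hours at 37°C. Each plate will carry triplicates of extract, matched solvent and a standard agonist, with and without the AhR blocker CH-223191 at 10 µM. After checking attachment and parallel viability, I will divide extract signal by mean solvent signal.

Key time points also go into pure adult human serum, another quiet fluid. Extract and standard could swap places there, so each fluid gets its own controls and curve.

Nothing assures me that small losses are resolvable. I will measure day-to-day scatter before promising a date.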